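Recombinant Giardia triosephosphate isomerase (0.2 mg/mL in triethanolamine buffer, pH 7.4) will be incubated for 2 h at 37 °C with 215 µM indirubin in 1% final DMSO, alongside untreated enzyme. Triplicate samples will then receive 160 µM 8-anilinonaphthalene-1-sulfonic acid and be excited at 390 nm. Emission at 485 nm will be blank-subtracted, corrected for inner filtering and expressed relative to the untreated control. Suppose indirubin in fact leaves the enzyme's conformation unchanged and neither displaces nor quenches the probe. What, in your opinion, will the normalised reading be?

The expected reading is about 1.0, since the probe reports accessible hydrophobic sites and these are unchanged. Indirubin's absorption of light is covered by the inner-filter correction.

The untreated enzyme apparently lacks DMSO, so could the solvent create a difference? It would have to loosen the fold or oxidise cysteines appreciably. However, 1% DMSO is only about 0.14 M, whereas unfolding a stable enzyme like this generally takes tens of percent. Thiol oxidation by such dilute DMSO is also negligible over two hours at pH 7.4, and the solvent's polarity barely changes. The normalised reading should be approximately 1.0, or 100% of control, within replicate scatter.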